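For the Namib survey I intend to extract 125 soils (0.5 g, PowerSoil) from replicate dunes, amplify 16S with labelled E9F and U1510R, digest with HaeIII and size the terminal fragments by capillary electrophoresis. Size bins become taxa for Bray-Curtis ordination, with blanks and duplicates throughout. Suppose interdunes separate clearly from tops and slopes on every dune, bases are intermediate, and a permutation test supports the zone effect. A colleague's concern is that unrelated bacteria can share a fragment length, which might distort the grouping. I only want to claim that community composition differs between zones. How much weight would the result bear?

The result would firmly support the claim that bacterial community composition differs between zones.

Unrelated bacteria do share terminal fragment lengths, so one bin can contain several taxa. What matters is which way that pushes the comparison. A given sequence yields the same HaeIII fragment wherever the soil came from, so zones with the same community would give the same profile, however many taxa were pooled in each bin. Pooling can hide a difference, as when one organism replaces another with the same fragment length, but it cannot create a consistent separation between identical communities. The zones would have separated despite this loss of resolution.

The repetition adds weight. Seeing the same pattern on every dune rules out one unusual site as the explanation, and the permutation test makes chance grouping unlikely. The blanks and duplicates cover reagent contamination and technical scatter. Intermediate bases also fit a gradient running from dune sand to interdune soil.

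Shared lengths would matter for naming organisms from peaks, counting species or declaring tops and slopes identical because they overlap, but the intended claim depends on none of those. The write-up can say: "Bacterial community composition, assessed by 16S T-RFLP, differed among zones, with interdunes consistently distinct from tops and slopes, and bases intermediate."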